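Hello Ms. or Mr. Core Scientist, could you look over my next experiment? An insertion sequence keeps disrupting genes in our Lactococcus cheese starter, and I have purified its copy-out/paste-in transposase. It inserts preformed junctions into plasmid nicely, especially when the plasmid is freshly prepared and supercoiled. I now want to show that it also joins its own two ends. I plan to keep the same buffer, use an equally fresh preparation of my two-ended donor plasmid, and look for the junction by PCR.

Change one thing first: open the donor with a single backbone cut before it meets the enzyme. Your integration result tells you which target the protein likes, but the same transposase can prefer the opposite topology for end joining. With supercoiled donor alone, you could get a blank from perfectly good protein.

Leave both ends and their flanking DNA intact. Run the cut donor as your main reaction and the same amount of uncut plasmid as a comparison, using submicromolar protein over a time course. Include a one-ended linear donor and a protein-free tube. After stopping the reactions, digest the uncut sample too, so that the PCR templates are comparable.

Use primers pointing outward through the ends, and look for a product equal to both primer-to-end distances plus a short spacer. Sequence a few dozen clones, checking that the spacers match a donor flank, because the band may contain much else.

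This preference is known from just one IS256-family enzyme, so let your paired reactions show whether yours shares it.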